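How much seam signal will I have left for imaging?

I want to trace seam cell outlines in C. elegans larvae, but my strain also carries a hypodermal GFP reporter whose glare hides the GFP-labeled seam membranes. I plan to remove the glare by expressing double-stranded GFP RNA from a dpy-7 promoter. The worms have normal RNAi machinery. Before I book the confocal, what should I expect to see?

Writing off the seam signal because worm RNAi is systemic could cost you a workable experiment. An intron-spaced hairpin can strongly silence hypodermal GFP while the adjacent seam stays bright. Build yours with dpy-7syn1, since native dpy-7 is weakly active in dividing seam cells, and keep your present background. Expect traceable outlines. Support for sparing is qualitative, however, and labs report mixed results on spread. Before booking, photograph carriers and non-carrier siblings, using one fixed exposure per tissue, to confirm that the glare fades and your membrane marker holds.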